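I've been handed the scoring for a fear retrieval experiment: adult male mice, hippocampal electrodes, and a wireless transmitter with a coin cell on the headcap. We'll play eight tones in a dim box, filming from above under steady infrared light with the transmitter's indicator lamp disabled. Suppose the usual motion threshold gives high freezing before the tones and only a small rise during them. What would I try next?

The standard suspect is changing light upsetting the pixel counts, but the illumination is steady and the lamp is off.

What bothers me more is that I'm reading meaning into the inactivity of an animal with something to carry. A load may encourage resting positions that look like the behavior being counted. Once two states look alike, changing who does the looking won't separate them.

Even grown males can park a transmitter on the floor or wall, nose down or head tilted, probably because it's heavy. Such rest would swell my baseline, and I might call it generalized fear. Cutting those bouts would remove true freezing too.

My instinct would be to score by hand and review posture, but I'd be guessing at the same frames as the software. The next step is to test whether freezing is scorable at all, and I should do that before we condition anyone. I'll film habituated, unconditioned mice from the side for a whole session, device on and off. If it brings propping or immobility beyond daily variation, I'll fit a smaller battery or try a counterbalanced tether with a commutator, then repeat, since no safe weight is established. If ambiguity stays common, I'll report freezing only from a separate, unequipped cohort on the same protocol, and align our recordings to tones.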